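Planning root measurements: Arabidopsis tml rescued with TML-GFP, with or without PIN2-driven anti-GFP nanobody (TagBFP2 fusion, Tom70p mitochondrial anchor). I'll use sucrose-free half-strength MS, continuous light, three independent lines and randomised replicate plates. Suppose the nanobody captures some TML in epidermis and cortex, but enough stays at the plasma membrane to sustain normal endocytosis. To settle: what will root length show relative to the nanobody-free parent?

The route from TML capture to a shorter root runs through loss of TPLATE complex function at the plasma membrane, reduced endocytosis, and then disturbed cell division, expansion or auxin transport. You have stipulated that enough TML remains for normal endocytosis, so that route is interrupted at the start. Seeing GFP on mitochondria would show capture without implying any shortage at the membrane.

I did consider whether coating mitochondria with the fusion could slow growth by itself. Outer membrane fusions can cluster mitochondria, and captured TML could bring partner subunits with it. To shorten roots, though, this would have to compromise respiration or organelle distribution enough to limit growing cells. The Tom70p segment serves as an anchor, the nanobody and largely monomeric TagBFP2 face the cytosol, and neither has an activity expected to damage respiration. Expression is also confined mainly to the outer tissues of the root tip. Some change in mitochondrial appearance is plausible, but a substantial growth penalty is unlikely, and your independent lines should help expose an unusually high expresser or a disruptive insertion.

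Sucrose-free medium could in principle reveal a marginal energy defect, because the seedlings soon depend on their own photosynthesis. However, continuous light provides a steady carbon supply, the shoot is essentially outside the PIN2 expression domain, and both genotypes share the same conditions. The medium may affect absolute length, but there is little reason for it to separate them.

I expect root length to be essentially the same as in the nanobody-free TML-GFP rescued parent, with small differences among lines and no consistent shortening. That would mean the remaining TML is sufficient for growth under these conditions, and would be fully compatible with the nanobody working.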